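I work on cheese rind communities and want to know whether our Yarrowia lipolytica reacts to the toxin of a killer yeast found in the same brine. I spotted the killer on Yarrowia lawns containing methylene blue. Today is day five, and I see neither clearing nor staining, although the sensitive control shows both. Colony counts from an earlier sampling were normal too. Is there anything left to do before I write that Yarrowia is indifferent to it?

Most people would repeat the counts, but counts, dye and clearing all overlook living cells that change shape. Keep the plates instead, perhaps for two weeks, since timing is uncertain, and watch for a raised white halo. Whether or not one forms, count elongated versus normal cells beside the killer, in distant lawn, and beside a matched toxin-free strain, ideally a cured derivative. Nutrition also makes Yarrowia elongate, so only a change absent from both controls implicates the toxin. Evidence for such halos comes from another species. For now, report only that you detected no killing.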